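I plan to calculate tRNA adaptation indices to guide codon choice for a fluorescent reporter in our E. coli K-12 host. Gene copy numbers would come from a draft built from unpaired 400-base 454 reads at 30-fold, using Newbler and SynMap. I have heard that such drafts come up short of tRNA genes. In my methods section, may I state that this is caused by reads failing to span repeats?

Write "most likely caused by", as that is the best explanation but remains an inference. You can say outright that these drafts show about half the 86 genes, and that nearly all those missing belong to tandem clusters and rRNA operons at contig breaks. Such uneven losses would distort your codon weights.

Apply the same predictor and settings to the reference, all contigs and the ordered sequence, compare locus by locus, and check absentees in the reads. Unless that supports a real deletion, calculate your indices from the finished reference's copy numbers.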